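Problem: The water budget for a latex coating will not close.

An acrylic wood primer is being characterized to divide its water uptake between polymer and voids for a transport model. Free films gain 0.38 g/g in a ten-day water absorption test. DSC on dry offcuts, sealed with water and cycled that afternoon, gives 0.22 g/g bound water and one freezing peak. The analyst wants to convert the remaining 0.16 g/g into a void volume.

Likely cause: The weighed films had ten days to absorb water, while the DSC offcuts had only hours. Thermal cycling probably cannot make up that difference. Bound water can come out as much as half too low, enough to account for this entire gap without any voids. The lack of a second, colder peak also fits incomplete hydration.

Remedy: Immerse weighed dry offcuts in excess deionized water before loading them. About a week is the normal allowance, but use ten days here to match the absorption test. Keep thickness and annealing identical. Seal the wet pieces hermetically and record their masses. Program 5 °C/min between −60 and 60 °C, and evaluate the cooling step that follows heating, cooling and reheating.

Obtain free water by dividing the heat released near −20 °C by the crystallization enthalpy, roughly 290 J/g at that temperature. The rest of the water is bound, including any that freezes around −45 °C.

Check: Bound water per gram of dry polymer should now roughly follow gravimetric uptake. Investigate voids only if a gap persists.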